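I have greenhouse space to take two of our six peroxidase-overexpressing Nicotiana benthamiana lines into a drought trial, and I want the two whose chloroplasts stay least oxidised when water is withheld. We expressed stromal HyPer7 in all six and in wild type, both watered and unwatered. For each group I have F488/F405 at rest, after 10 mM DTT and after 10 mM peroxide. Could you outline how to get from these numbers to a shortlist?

Validate your zero before ranking anything. DTT can oxidise HyPer7 in peroxidase-overexpressing tissue, probably because reductive stress generates peroxide. A line with an inflated DTT value will look less oxidised than it is, so you could select the lines that react worst to DTT. The evidence is limited to transient expression in one species at one dose, so check your own material.

1. Infiltrate matched leaves with mock solution or 10 mM DTT and image at three minutes, covering every line under both watering regimes. Reject DTT wherever the ratio R does not fall below mock, however stable it looks.

2. Co-express stroma-targeted ascorbate peroxidase (APX) with the sensor, alongside controls without the added enzyme. Verify that it lowers R, since your lines already carry extra peroxidase and may respond differently.

3. Take Rmin from whichever single treatment reproducibly gives the lowest ratio. APX can go below DTT in chloroplasts. Keep the treatments apart, because combining them can raise R.

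4. Measure Rmax with 10 mM peroxide in leaves without the calibration APX. Read at about three minutes, before oxidation fades. Run a 0.1–10 mM series in each group, because your transgene may itself blunt the response.

5. If any line has no valid minimum, apply wild-type endpoints to all lines, matching sensor, leaf stage and imaging settings. Call this scale wild-type-referenced. It needs similar maxima, so if they differ, rank on ratios relative to wild-type mock.

6. Where endpoints are usable, calculate 100 × (R − Rmin)/(Rmax − Rmin). This is an operational index and does not give peroxide concentration.

7. Confirm that mean resting ratios lie between the endpoints, then choose the two lowest lines under drought. Their advantage should also show in raw ratios. If it appears only after calibration, revisit the references before committing greenhouse space.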